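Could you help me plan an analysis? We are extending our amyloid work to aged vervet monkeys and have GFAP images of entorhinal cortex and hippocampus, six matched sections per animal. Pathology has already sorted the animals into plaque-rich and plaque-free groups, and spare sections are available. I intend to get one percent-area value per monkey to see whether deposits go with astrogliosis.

I would plan on two values per region. With only one, strong GFAP staining around deposits can be masked by reduced staining farther away, and your plaque-rich monkeys could even look less reactive.

First, outline entorhinal cortex and the hippocampal subregions separately, as their responses may differ. Threshold all calibrated images alike and record the positive area.

Next comes the key addition. Pass those same masks through a particle-size filter and record the area left in large clumps. Begin with the mouse cutoff of 1400 µm², but pilot it on vervet tissue so that clumps stay and most separate cells go. Commit to a value before the group comparison, and leave watershed and hole filling off.

Then add up each monkey's sections and express both areas as percentages of the outlined area. Show them side by side, correcting for multiple comparisons. If the clustered percentage is higher, focal gliosis is plausible even with a lower total. Co-stain your spare sections for GFAP and amyloid to see whether the clumps surround deposits.

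Mouse results conflict and may not carry over to vervets, so assume no direction and compare the filtered masks with the original staining yourself.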